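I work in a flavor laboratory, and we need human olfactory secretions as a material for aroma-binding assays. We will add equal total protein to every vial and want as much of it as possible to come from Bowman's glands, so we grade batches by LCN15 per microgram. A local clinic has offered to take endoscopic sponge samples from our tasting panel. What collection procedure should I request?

Request a small head-down saline lavage, which should improve your batch grade by roughly an order of magnitude. Sponges deliver concentrated fluid, but however well aimed, they probably fill with respiratory secretions.

Each panelist kneels with their forehead touching the floor and receives 1 mL of saline at 37°C in one nostril. A minute later they stand, and the runoff is collected and flash-frozen. The advantage rests on limited evidence for LCN15 alone, so first collect both ways, one per nostril, and choose by enrichment over respiratory mucus, regardless of protein yield.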